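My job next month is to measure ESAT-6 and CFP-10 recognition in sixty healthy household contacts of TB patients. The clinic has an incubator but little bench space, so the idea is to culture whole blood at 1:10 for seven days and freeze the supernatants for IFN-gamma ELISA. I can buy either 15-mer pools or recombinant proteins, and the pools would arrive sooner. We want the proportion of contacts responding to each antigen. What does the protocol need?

The choice of antigen format matters more than anything else here. Pools and proteins perform alike in overnight PBMC ELISpot, which makes the faster delivery tempting. But in a week-long culture of diluted blood, the pools draw little or no IFN-gamma from most exposed, healthy adults. Protein lifts typical readings from near zero into the hundreds or thousands of pg/mL, and two to three times as many people respond. Blood proteases may destroy the peptides too soon, though that explanation is unproven.

This is how I will proceed.

1. I will order both recombinant proteins and use each at 5 µg/mL in 1 mL of 1:10 blood for seven days, with an unstimulated well alongside.
2. I will add an irrelevant protein from the same production process, with similar endotoxin, since I cannot assume that all the extra signal is antigen-specific.
3. I will recruit unexposed volunteers and base the positivity thresholds on their readings.
4. Since labs differ in what they find, I will start with a pilot on a few known responders and unexposed volunteers. It will include the proteins, the control protein and a small order of pools at 3 µg/mL per peptide, all read at day 7. I will also confirm that the pools work overnight.
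5. If the control protein or the unexposed volunteers give a signal, I will track down the contamination or cross-reactivity before trusting any protein result.
6. If I can get only peptides, I will send blood to the main lab for overnight PBMC ELISpot at 3 µg/mL each.
7. I will compare the antigens only within one format, and will not dismiss either because its pool is negative at day 7.

Unless the pilot shows that our pools work over the full week, the contacts will be tested with protein.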